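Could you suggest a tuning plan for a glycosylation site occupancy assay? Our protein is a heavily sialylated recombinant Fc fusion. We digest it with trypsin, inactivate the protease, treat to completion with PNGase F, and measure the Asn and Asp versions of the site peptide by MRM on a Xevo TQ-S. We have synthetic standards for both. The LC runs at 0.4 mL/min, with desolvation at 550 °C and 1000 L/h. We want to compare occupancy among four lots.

The PNGase F step means that the glycans have left your peptides before they reach the source, so ordinary peptide tuning will serve.

Heat and gas like yours would concern me if you were measuring intact glycopeptides. Those can lose sialic acid during spraying and drying and be counted as smaller glycoforms, even when changing the cone has no effect. Your occupancy is already recorded as Asp versus Asn, and neither peptide has a sugar to lose.

1. Keep temperature and gas suited to the LC flow, and adjust the capillary for a stable spray.
2. Tune cone voltage and collision energy for signal using the two standards.
3. Resolve the peptides chromatographically, because they differ by only about 1 Da and their isotope envelopes overlap.
4. Build a calibration curve for each, and calculate occupancy from the molar amounts as Asp/(Asp + Asn).
5. Include a control without PNGase F to correct for spontaneous deamidation, which would otherwise look like occupancy.

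Then run replicate digests of the four lots in random order.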